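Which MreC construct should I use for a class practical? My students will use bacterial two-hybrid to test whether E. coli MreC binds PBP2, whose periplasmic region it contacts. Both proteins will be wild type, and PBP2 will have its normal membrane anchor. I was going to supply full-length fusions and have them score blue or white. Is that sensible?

Yes. Full-length MreC fusions cause trouble in searches for self-interaction mutants, some of which stay positive despite losing signal as cytoplasmic domains. You have no mutants to overlook, and your partner is anchored with its binding region in the periplasm. An MreC domain left in the cytoplasm could never reach it.

Keep both anchors and put T18 and T25 on the cytoplasmic N termini. Have the class spot BTH101 co-transformants on selective X-gal and IPTG plates beside positive and empty-vector controls, grow them at 30°C, and score color as planned.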